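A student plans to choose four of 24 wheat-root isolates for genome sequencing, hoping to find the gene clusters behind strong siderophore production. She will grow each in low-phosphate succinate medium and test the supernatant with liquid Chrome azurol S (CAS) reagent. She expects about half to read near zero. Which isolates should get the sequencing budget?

**What produces each reading?** Cells release siderophores, which pull iron from the blue dye. How much they release depends on both strain and medium. Carbon source can shift titers as much as fivefold, and strains differ in which source suits them, so her near-zero group could include excellent producers.

**Would switching to glucose fix this?** No, because a pseudomonad can be strong on succinate and negative on glucose. She should inoculate washed cells into separate cultures on 20 mM glucose and 30 mM succinate, adding a third substrate if feasible. The medium should have no added iron and full phosphate, about 70 mM, since lowering phosphate can cost one Rhodococcus strain up to two-thirds of its yield.

**How should she choose?** On days 3, 5 and 9, she should dilute supernatants and medium blanks fivefold in water, add reagent and read at 630 nm once stable. She converts (blank − sample)/blank using the linear range of desferrioxamine B standards in equally diluted medium, then multiplies by five. The four isolates with the highest titers on any substrate go for sequencing.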